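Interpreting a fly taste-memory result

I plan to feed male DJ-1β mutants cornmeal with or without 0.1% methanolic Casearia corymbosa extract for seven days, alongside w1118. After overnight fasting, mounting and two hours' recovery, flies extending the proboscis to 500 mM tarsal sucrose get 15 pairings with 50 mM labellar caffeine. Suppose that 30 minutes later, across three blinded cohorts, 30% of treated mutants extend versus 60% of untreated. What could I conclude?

Let's follow one fly. It eats extract for a week, spends a night without it, is mounted and recovers for two hours. It then has to extend to sucrose to enter the experiment, receives 15 sugar and caffeine pairings, and waits half an hour. By testing it is hungrier still, which favours extension, and both groups have had the same handling.

Could the extract have dulled its sugar sense? To explain our result, that would have to silence an extra three in ten flies that responded to the same strong sucrose shortly beforehand, long after their last dose. That is unlikely. Could caffeine taste worse to it? At 50 mM, repeated 15 times, the punishment is already strong, so a modest sensitivity change should add little. The caffeine is also absent at testing, so we are measuring a lasting effect of training.

We can conclude that the extract strengthens trained suppression of proboscis extension at 30 minutes in DJ-1β males, most likely through better aversive taste memory. We can call it rescue if untreated mutants do worse than w1118 and treatment narrows that gap. Training curves would help separate acquisition from retention, and unpaired controls would confirm that the gain is associative. The result does not itself show neuroprotection.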